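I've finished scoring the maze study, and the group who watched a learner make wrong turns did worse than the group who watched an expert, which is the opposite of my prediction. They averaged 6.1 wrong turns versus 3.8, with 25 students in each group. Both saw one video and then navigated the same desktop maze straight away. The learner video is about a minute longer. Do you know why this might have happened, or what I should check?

My best bet is that the learner group remembered the wrong turns along with the right ones. After one viewing of an unfamiliar maze, it's easy to recognise a corridor and forget that it was a mistake, whereas the expert shows just one route to copy.

First check the uncertainty around that difference of 2.3 turns. Plot individual scores, confirm the condition labels and scoring rule, and get a confidence interval, using a negative binomial model if the counts are overdispersed. With 25 per group, a few very lost students could account for much of the gap. If it holds, I'd consider these causes in order.

1. They copied the demonstrated errors. Compare the groups at junctions where the learner went wrong and at those where both demonstrators went right. A gap concentrated at the former supports this. The fix is to mark each error clearly and show the correct choice immediately afterwards. Also check whether a few students retraced the whole route, every detour included. They may have treated it as a recall test, which marking errors might not fix, so ask what they were trying to do.

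2. Backtracking made the route harder to piece together. This predicts extra errors across the maze, especially just after the detours. Ending the learner video with a clean run should help, provided the expert group gets equal exposure.

3. The extra minute added memory load and delay. This also predicts a general deficit, so your current data probably can't separate it from the second cause. Match the durations next time, for example by pausing the expert at junctions.

4. They trusted the learner less and paid less attention. Ratings of demonstrator competence and a short route memory test would help check this.

The junction breakdown is the quickest check and needs no new participants if you saved the paths. For a follow-up, I'd compare expert, unmarked error and marked error videos of equal length, powered for a smaller effect than this one. Add a delayed test or a blocked route, since any benefit of seeing errors may appear when simple copying no longer works. If the present result holds, report it as contrary to your prediction, with the junction analysis labelled exploratory.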